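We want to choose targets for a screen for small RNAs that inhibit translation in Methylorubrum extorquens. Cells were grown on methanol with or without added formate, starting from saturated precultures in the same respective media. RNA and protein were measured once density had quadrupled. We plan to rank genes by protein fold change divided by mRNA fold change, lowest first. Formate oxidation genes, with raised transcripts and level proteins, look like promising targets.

First derive the score expected without any translational inhibition.

One unit of harvested biomass consists of an inherited part, f = starting density/harvest density, and a new part, 1 − f. Set a stable protein's level in steadily growing controls to one. If the control inoculum contains C, its harvest contains fC + (1 − f). If the treated inoculum contains T and synthesis follows a constant mRNA ratio r, its harvest contains fT + (1 − f)r. Division gives the protein ratio:

P = [fT + (1 − f)r] / [fC + (1 − f)].

Here f is 1/4. Hypothetical values of r = 4, T = 1 and C = 10 give P = 1, so our score is 0.25 with translation unchanged.

Could C really exceed T? The untreated preculture may accumulate formate from methanol and induce these very genes, while the treated one clears its formate and relaxes. Matched media allow this, and no classic stationary-phase genes need appear.

Because that history is conjecture, measure both inocula and rank by observed protein ratio divided by P. Screen targets whose shortfall remains and also survives prolonged exponential growth.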